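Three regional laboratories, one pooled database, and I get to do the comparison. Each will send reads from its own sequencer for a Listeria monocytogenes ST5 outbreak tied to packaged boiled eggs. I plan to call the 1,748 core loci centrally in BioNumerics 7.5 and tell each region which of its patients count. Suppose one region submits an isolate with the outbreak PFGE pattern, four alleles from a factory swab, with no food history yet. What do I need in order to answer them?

Above all, I need to see whether it falls within the outbreak clade on a neighbor-joining tree. I'll use assembly-based or summary calls, ignoring missing loci pairwise, since assembly-free calls alone can defeat neighbor joining too.

Four alleles is tempting, but in ST5 an unlinked PFGE match can sit closer to outbreak isolates than some of them sit to one another. A cutoff would then admit it. UPGMA can nest it among the cases, and a minimum spanning tree can blur the boundary.

The tree needs context, so I'll ask the regions for unrelated PFGE matches, an ST5 outgroup and about fifty factory isolates. Then I'll confirm the placement with a whole-genome MLST phylogeny from the same reads.

I also need that food history, because an isolate outside the clade could still share an upstream supplier with the factory.

So the region will hear "pending" from me, with a request to interview the patient. I'll add the case once both trees place it inside and the exposure evidence fits.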